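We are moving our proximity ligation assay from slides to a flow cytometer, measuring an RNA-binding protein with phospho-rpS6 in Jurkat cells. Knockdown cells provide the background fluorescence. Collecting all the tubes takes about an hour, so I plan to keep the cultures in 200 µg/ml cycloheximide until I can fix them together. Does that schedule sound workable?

Stagger the tubes so that each gets just 15 minutes of cycloheximide at 100 µg/ml and 37 °C before fixation. Your longer, stronger hold can deplete the regulator's signal even with ribosomes stalled, alongside eIF2α phosphorylation that indicates blocked initiation. Changing the detector cannot prevent that.

Because support comes from only one protein, run a vehicle tube too. Using mean fluorescence per cell, calculate (treated − knockdown)/(vehicle − knockdown). Require a value near one and unchanged phospho-eIF2α relative to total on a blot. If either fails, treat more gently or fix untreated cells.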